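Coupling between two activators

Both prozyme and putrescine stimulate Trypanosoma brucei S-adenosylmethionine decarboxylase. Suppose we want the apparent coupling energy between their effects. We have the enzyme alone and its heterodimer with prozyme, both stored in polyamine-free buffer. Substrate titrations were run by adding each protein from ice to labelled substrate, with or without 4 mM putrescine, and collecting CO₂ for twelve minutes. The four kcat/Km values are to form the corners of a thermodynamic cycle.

Remeasure before building the cycle. Putrescine appears to activate this enzyme slowly, even at millimolar concentrations, so these titrations probably understate stimulation. Hold each protein with and without putrescine for about two hours at 37°C, then add substrate. This reportedly gives maximal stimulation without changing basal activity, although the evidence is limited, so check both by varying the wait.

The coupling energy is RT ln(Sₑ/Sₕ), where Sₑ and Sₕ are the fold stimulations of lone enzyme and heterodimer. Because the wild-type heterodimer barely responds, incomplete activation mainly lowers Sₑ, making the activators look more independent than they are.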